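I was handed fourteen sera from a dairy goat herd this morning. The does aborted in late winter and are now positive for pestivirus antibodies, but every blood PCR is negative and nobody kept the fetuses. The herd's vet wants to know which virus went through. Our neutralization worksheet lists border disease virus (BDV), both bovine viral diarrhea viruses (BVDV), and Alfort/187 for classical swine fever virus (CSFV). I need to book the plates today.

Alfort/187 only covers genotype 1. Sheep infected with CSFV-related ovine pestivirus can neutralize genotype 2 strongly, yet genotype 1 less than BDV, so I could mislabel these goats as BDV. I'll include genotype 2 strains Diepholz and Catalonia01 from the start, plus the ovine virus if obtainable, and compare each species' highest endpoint titer. If genotype 2 leads BDV and BVDV at least fourfold across animals, I'll suspect a CSFV-related virus and ask the veterinary authority to exclude CSFV. I'm extrapolating from limited sheep evidence, so I'll request future placentas for sequencing.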